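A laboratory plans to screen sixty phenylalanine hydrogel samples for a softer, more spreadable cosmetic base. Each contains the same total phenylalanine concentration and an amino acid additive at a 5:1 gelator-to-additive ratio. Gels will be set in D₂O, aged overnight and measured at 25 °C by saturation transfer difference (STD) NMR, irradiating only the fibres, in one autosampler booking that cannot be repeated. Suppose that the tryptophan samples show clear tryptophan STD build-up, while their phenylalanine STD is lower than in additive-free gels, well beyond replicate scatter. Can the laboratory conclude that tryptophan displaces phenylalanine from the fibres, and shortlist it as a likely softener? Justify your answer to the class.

Let's write down what STD measures. We saturate the fibres, molecules pick up saturation while bound, and we detect it after they return to solution. With only the fibres irradiated, we can set direct excitation aside, so tryptophan's build-up is good evidence that it contacts the fibres and exchanges. The fall in phenylalanine STD exceeds replicate scatter, so that is real too.

Does that fall require displacement? Fractional STD depends on how many molecules collect saturation and return, relative to the whole dissolved pool. We have fixed total phenylalanine, but not its division between fibres and solution. If tryptophan leaves more dissolved, the fraction falls without any competition for surface sites. If it instead promotes thicker bundles, less surface is exposed and the fraction falls again. And if it stabilizes the fibres so that phenylalanine exchanges more slowly, we get the same result. All three are plausible when the observed molecule is also the building material, and replicates would reproduce any of them faithfully.

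Those explanations predict different textures. Less fibre might give a softer gel, whereas bundled or stabilized fibres might give a stiffer or more brittle one. Even true surface displacement need not weaken the junctions that carry load. We could therefore collect sixty excellent datasets and shortlist an additive that stiffens the base.

So we can conclude that tryptophan interacts with the fibres, but reading this as displacement or likely softening carries a serious risk of selecting the wrong additive. Because the booking cannot be repeated, we should include a short, fully relaxed proton spectrum of each sample against a concentration reference, to measure dissolved phenylalanine and show whether the network has lost material. We should then base the shortlist on stiffness and yield stress measured on parallel gels made in ordinary water.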